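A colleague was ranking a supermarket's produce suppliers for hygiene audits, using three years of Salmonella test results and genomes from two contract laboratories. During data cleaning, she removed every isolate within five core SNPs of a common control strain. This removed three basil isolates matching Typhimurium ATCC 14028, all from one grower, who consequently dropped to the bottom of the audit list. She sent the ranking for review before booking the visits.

The ranking should be recalculated with the three isolates restored as provisional positives. The filter assumes that anything living outside a laboratory must have diverged from the stock. Yet descendants of 14028 occur in produce, livestock and rivers, often with no core differences, while stocks themselves commonly differ by a few SNPs. No cutoff separates them, and this one may have erased a real food source.

1. Keep the possible origins open. These are a testing error or real presence on the basil, with laboratory-acquired infection also possible for any matching patients.

2. Obtain the handling history, which could change the interpretation quickly. Ask both laboratories which controls they actually used and on which days. Contamination is unlikely at a site holding only serovar Nottingham, and more plausible if 14028 was pipetted beside the basil.

3. Compare whole assemblies with the reference and other cluster members, excluding contaminating DNA and sequencing controls. Engineered transposons or markers indicate laboratory origin. Newly acquired natural plasmids or prophages favour time outside without proving it. Most genomes have neither, whatever their origin.

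4. Review the sources, dates and places of related isolates, confirming important details with submitters. Recovery by independent laboratories that do not use the strain supports circulation.

5. Ask the grower about animals, manure and water, and about links through workers or their households to laboratories, practical classes or biological waste transport.

6. Reculture retained basil or, preferably, have fresh samples tested independently. Sequencing the same isolates again cannot exclude earlier contamination.

Meanwhile, state that the lineage occurs both in laboratory stocks and in real infections, and that this grower's rank depends on three detections of unresolved origin. Remove them only on independent evidence of contamination, and do not link patients to the basil by similarity alone. Evidence of circulation is thin for other control strains, so apply step 4 before extending this reasoning to them.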